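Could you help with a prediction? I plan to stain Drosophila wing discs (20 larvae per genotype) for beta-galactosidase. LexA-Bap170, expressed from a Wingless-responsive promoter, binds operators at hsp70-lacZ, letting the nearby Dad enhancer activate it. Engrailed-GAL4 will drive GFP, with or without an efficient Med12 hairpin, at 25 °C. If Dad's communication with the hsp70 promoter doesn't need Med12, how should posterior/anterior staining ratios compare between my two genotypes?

Let's start with what the stain reports, which is accumulated beta-galactosidase. To get it, we need the cell to make LexA-Bap170, the fusion to occupy the operators, and Dad to activate the hsp70 promoter. Losing any of those steps gives us the same pale tissue. Engrailed-GAL4 puts the hairpin in the posterior, leaving the anterior as our reference.

Now let's suppose Dad communicates perfectly well without Med12, and walk back along the chain. Our fusion comes from a Wingless-responsive promoter. Med12, or Kohtalo, works with Med13 to let the Armadillo–Pygopus complex activate Wingless targets in the wing disc. Many promoters tolerate losing Med12, so we wouldn't expect a general transcriptional collapse, but this promoter belongs to a class that specifically needs it. An efficient hairpin should therefore cut the posterior supply of the protein that lets Dad activate lacZ.

Could leftover fusion or stable beta-galactosidase hide that loss? They would have to last through days of growth, because engrailed-GAL4 is active from embryogenesis. Repeated divisions will dilute both, so carryover might soften the drop but is unlikely to erase it.

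So we should expect a lower posterior/anterior ratio with the Med12 hairpin than with GFP alone, even if Dad–promoter communication doesn't need Med12. Posterior staining should fade where Wingless-driven fusion expression and Dad activity normally overlap, while anterior staining largely persists. That is also what we'd see if communication did need Med12, so this comparison can't separate the two. To do that, we should express LexA-Bap170 from a Wingless-independent promoter, such as tubulin, and confirm by anti-LexA staining that posterior levels survive the knockdown. An ordinary Dad-lacZ reporter would check that the enhancer itself remains active. With both intact, we would predict matching ratios under your hypothesis.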